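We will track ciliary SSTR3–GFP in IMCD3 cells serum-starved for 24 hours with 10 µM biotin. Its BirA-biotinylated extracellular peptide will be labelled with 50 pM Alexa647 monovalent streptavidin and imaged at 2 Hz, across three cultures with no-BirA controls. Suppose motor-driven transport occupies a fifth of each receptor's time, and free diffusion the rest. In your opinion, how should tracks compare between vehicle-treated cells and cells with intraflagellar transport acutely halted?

The comparison depends on how far motors move a receptor relative to diffusion. Taking rough values of 0.2 µm²/s for diffusion and 0.6 µm/s for transport, a typical diffusive step along the cilium in your 0.5-second interval is about 0.45 µm, while a motor-driven step is about 0.3 µm. Transport therefore stands out through its persistence over several frames. Replacing a fifth of the steps with diffusive ones would change the single-frame mean squared displacement only from about 0.18 to 0.20 µm².

One concern is that streptavidin could slow the receptor or make it stick. However, the membrane is roughly a hundred times more viscous than the medium, so a 5 nm protein outside it adds little drag. Monovalency prevents receptor crosslinking, and both groups carry the same label. Sticking would have to immobilize a substantial share of receptors to obscure the comparison, which is unlikely with this probe and would be evident as stationary spots in vehicle-treated cilia.

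Free biotin could also block labelling, since 10 µM is a 200,000-fold excess over your probe. Thorough washing handles this, provided you also label in biotin-free medium. Any failure would show up as missing spots, so it would not give you misleading tracks.

I would expect the two sets of tracks to look broadly alike. Vehicle-treated cells should show mostly back-and-forth diffusion, interrupted by occasional steady runs towards the tip or base. With transport halted, those runs should disappear, while receptors continue to explore the cilium with about the same diffusion coefficient. If stalled trains hold on to their cargo, a minority may pause instead. The clearest difference will be in the frequency of sustained runs, scored against what diffusion produces by chance, with little change in short-interval displacement.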